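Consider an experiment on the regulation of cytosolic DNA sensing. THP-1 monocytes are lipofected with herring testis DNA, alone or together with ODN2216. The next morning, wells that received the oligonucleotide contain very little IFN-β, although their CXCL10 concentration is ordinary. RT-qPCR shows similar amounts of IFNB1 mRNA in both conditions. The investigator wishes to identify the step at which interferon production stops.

Measure translation before proposing an interferon-specific block. Transfected G-rich DNA can shut down most protein synthesis while CXCL10 escapes, so normal CXCL10 proves neither health nor normal translation. About eight hours after transfection, add 100 µg/ml cycloheximide and separate cytosolic lysates on 10–50% sucrose gradients. Polysome loss at 254 nm indicates global shutdown. Add equal foreign RNA to four fractions before extraction and RT-qPCR. For each transcript, divide each fraction's 2^(Ct_spike − Ct_target) by the sum across fractions. IFNB1 shifting lighter while CXCL10 shifts heavier indicates selective escape. Measure viability alongside.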